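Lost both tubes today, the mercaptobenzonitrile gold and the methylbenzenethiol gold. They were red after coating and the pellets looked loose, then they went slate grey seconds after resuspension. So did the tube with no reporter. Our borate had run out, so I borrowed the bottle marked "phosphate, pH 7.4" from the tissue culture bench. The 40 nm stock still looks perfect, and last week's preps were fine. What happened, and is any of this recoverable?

That bottle was almost certainly PBS. Its roughly 150 mM salt screens the charge keeping gold apart, which explains why the reporter-free tube crashed too. Slate grey particles are effectively unrecoverable, even with sonication, but your stock should be fine.

1. Confirm by checking the recipe or conductivity (about 15 mS/cm for PBS), or mix 50 µL of stock with an equal volume and watch for greying.
2. Remake the tags, resuspending in fresh 2 mM borate at pH 8.5. Meanwhile, 1 to 2 mM phosphate without saline will do, as will ultrapure water for a brief wash. Test it on spare gold first.
3. Introduce PBS only after protecting the particles with thiol-PEG or antibody plus BSA.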